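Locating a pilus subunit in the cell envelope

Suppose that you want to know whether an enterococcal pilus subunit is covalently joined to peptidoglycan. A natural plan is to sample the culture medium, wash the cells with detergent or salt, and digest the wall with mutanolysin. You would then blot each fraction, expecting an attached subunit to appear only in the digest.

That result cannot establish a covalent bond, because it can also occur in cells with no sortase to make one. Mostly monomeric EbpC gives exactly this pattern in exponentially growing Enterococcus faecalis OG1RF ΔbpsΔsrtA, which is reason to check other pilins too. The essential step is to find out what changes when all sortases are removed.

1. Grow the wild type and a sortase-null strain in parallel. Removing only the housekeeping enzyme can leave a pilus sortase working. A sorting-motif mutant is an alternative, although it tests dependence on the motif.
2. Save the medium from each culture, and divide the cells into four aliquots.
3. Incubate one in 0.5% SDS at 25 °C for 90 minutes, one in 1 M LiCl at 42 °C for one hour, and one in buffer alone. Digest the fourth with mutanolysin in 0.5 M sucrose with protease inhibitors. The LiCl wash can release protein that SDS misses, though temperature or timing could account for the difference.
4. Blot every fraction from both strains together, loading equal cell equivalents (optical density multiplied by culture volume).
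5. Probe a known wash-extractable protein to verify the washes and a cytoplasmic marker to detect lysis. Correct any lysis before reading the result.
6. Look for subunit that has moved into the mutant's medium or washes. Such a shift supports sortase-dependent anchoring even when the digest retains a strong signal.

Material that washes gently off intact cells is not covalently wall-bound. For material that stays put in both strains, a covalent claim takes more work: first test retention on purified walls boiled in SDS, then seek direct chemical proof, such as identifying the peptidoglycan-linked peptide by mass spectrometry. Without a shift or that further evidence, report only that the subunit is tightly cell-associated and released by wall digestion.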